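Plant biologists want to measure how sensitive a root is to CO8, a fragment of chitin. Unfortunately, the root's own enzymes cut it into weaker pieces within minutes, so the root appears less responsive than it is. The answer is to have an enzyme inhibitor present before the dose arrives.

Molecular biologists meet something similar when clearing leftover primers, short DNA strands, from a copying reaction. As the mixture cools for digestion, the primers pair up, and the still-active polymerase Dpo4 extends them into products that resist digestion. Here the answer is to remove the polymerase first.

Both reactions proceed whether or not the experimenter is ready, and protection works only if it comes early.

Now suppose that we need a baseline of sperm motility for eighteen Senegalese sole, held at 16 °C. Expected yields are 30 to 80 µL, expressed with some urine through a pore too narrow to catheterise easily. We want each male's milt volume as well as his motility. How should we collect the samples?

Think about the interval between obtaining a mixture and making it stable. Anything reactive uses that time, and the original form is depleted. Our CO8 is the resting sperm, and our enzyme, loosely speaking, is urine, which probably activates them by changing osmolality and pH. Collect dry and stop to measure, and those few minutes will lower the baseline and shorten storage life.

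We cannot copy the DNA remedy, because urine is almost impossible to separate out, and rejecting tainted drops throws away usable sperm. We follow the plant biologists and put the protection there first. Load a 1 mL syringe with 120 µL of modified Leibovitz extender, four times the lowest expected yield. Keep it at the tip and draw in every drop, urine included, mixing gently. Milt volume is the final reading minus 120 µL. Top up until extender totals four times that volume, chill, and score promptly.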